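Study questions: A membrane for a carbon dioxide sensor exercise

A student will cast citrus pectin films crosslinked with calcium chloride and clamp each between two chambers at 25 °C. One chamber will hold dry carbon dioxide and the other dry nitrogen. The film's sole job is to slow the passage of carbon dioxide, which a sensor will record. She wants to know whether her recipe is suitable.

**When does chloride put a pectin film at a disadvantage?**

It does so when dry oxygen permeance must be minimized. In one citrus pectin, equimolar calcium propionate or acetate performs better, although labs' findings differ and the gain needs checking against a chloride control.

**Does that concern this student?**

No. Her film only has to hold back carbon dioxide, and changing the salt offers no clear improvement for that gas.

**What should she do?**

She should cast with calcium chloride as planned and measure carbon dioxide permeance on replicate films.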